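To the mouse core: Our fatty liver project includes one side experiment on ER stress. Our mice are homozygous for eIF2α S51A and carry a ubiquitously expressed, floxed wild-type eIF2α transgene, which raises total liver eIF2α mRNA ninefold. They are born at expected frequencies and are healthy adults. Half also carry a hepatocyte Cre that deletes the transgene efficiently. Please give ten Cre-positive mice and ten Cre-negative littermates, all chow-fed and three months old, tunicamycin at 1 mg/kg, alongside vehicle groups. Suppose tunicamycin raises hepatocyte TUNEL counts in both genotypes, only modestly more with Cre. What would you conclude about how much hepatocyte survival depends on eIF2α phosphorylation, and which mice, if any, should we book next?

Tunicamycin blocks glycosylation throughout the animal, and also reduces feeding and injures kidneys. Both genotypes share those effects, and the vehicle groups cover solvent and handling. Cre can damage DNA, but the Cre-positive vehicle group would reveal baseline toxicity, and any added sensitivity would widen the gap, so it can't explain a small one. Hepatocytes escaping deletion would narrow it, but deletion is efficient, and residual protein should be gone by three months.

That leaves the transgene, which I'm tempted to treat as simply restoring normality. The Cre-negative mice have ninefold eIF2α message and a mixture of wild-type and mutant protein. Cre therefore removes both phosphorylation and overexpression. Protein may rise much less than message, since unassembled subunits tend to be degraded. Still, surplus subunit could compete for PERK and blunt translational control, or altered signaling could favor CHOP-driven death. Either would raise the comparator's counts and make phosphorylation look less protective than it is.

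Do normal births and healthy adults dispose of that? They show that the transgene rescues a lethal defect, but not that it supports a normal response to acute, severe ER stress. TUNEL rises in the Cre-negative mice too, and since normal liver generally tolerates this dose with limited death, I can't assume that rise is ordinary. No existing group tells me, and more of the same two genotypes would only sharpen an ambiguous difference.

I'd conclude only that deletion modestly worsens death relative to an overexpressing control at this dose and time. There is a real, unproven risk that this understates dependence on phosphorylation. Book ten background-, age- and sex-matched wild-type mice without the transgene for tunicamycin, plus ten for vehicle, with both existing genotypes dosed alongside them.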